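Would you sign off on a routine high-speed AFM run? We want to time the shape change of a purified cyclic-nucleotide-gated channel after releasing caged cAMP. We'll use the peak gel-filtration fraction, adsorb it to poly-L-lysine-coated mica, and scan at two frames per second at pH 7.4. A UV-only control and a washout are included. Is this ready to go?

Your controls test whether the ligand causes the change, but all share one strongly adhesive support. Anything that clamps a protein in place may also brake its moving parts, and a charged film can take up a ligand of opposite sign. A response can be specific and reversible and still be much too slow.

You have negative cAMP above a positive coating that may contact the channel's mobile domains, so you risk overestimating the response time. That is only a suspicion for your protein. It comes from P2X4, which needs 1 mM ATP and minutes on poly-D-lysine, probably because of the coating, but responds in seconds with 200 µM caged ATP when lightly attached.

Compare surfaces first, and do the timing on the least adhesive one you can image. Include uncoated mica, exposed to 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes and then rinsed. With buffer and flash held constant, a hindering coat should show up as a lag. Use a supported bilayer if the channel detaches or needs lipids. Don't reject a surface because particles drift on it: locate them in successive frames and average about ten for each time after release.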